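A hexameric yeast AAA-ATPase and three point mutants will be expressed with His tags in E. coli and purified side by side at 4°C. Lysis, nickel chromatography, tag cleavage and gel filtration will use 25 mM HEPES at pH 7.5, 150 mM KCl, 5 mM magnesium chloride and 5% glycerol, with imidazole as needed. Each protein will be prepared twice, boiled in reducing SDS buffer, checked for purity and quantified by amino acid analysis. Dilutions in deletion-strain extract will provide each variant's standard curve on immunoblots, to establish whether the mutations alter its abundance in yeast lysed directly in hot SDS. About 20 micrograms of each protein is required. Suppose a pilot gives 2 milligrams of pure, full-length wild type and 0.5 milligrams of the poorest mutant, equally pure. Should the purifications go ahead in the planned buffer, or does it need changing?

The buffer contains no nucleotide, and many AAA-ATPases need ATP or ADP to remain stable hexamers. Point mutants can be especially prone to falling apart or aggregating, which might contribute to the fourfold lower yield. That would concern me if I were measuring activity or assembly. These proteins, however, will be boiled in reducing SDS and compared with yeast protein lysed in hot SDS. The antibody will meet unfolded chains in both cases, whatever their earlier state. The same reasoning makes the lack of reductant during purification unimportant.

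Could instability leave me with too little material? The poorest mutant gives 500 micrograms against a requirement of about 20, a twenty-five-fold margin. Even a preparation that went five times worse would leave enough for the standards and amino acid analysis. Nor will unequal recovery from E. coli masquerade as unequal abundance in yeast, since each standard is diluted according to its own measured concentration.

Contaminants or fragments would be more serious, because amino acid analysis counts all the protein present. They would make a standard contain less intact ATPase than I believed, leading me to overestimate that variant in yeast. But the pilot gives pure, full-length wild type and an equally pure mutant, and every preparation will be checked. Making each protein twice should also expose an erratic loss or a faulty concentration.

A mutation might alter antibody binding, so that a more abundant protein gave a deceptively ordinary band. Giving each variant its own curve accounts for that. Diluting the standards in deletion-strain extract reproduces the background that affects transfer and detection, and cleaving the tag makes them closely resemble the yeast proteins.

I find nothing here that a different buffer would usefully fix. Adding ATP might improve the yield, but it would cost reagent, complicate ultraviolet monitoring and replace a tested procedure to make protein I do not need. With considerable confidence, I would go ahead with all the purifications in the planned buffer.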